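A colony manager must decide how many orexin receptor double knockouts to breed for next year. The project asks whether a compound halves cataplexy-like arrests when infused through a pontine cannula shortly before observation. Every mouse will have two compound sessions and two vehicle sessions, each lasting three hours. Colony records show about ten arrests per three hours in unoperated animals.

Arrests are approximately Poisson events, so a count with mean m has log-scale variance near 1/m. Comparing vehicle with a drug of rate ratio R adds 1/(Rm). For 80% power at two-sided 5%, this gives n = 7.85 × [1/m + 1/(Rm)] / (ln R)², or 49/m for halving.

Colony records suggest m = 20 and three mice. However, cannulation plus infusion can erase roughly 95% of arrests, making m = 1 and requiring about fifty, before extra variability. That loss is thinly documented, so measure vehicle counts in implanted pilot animals before breeding.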